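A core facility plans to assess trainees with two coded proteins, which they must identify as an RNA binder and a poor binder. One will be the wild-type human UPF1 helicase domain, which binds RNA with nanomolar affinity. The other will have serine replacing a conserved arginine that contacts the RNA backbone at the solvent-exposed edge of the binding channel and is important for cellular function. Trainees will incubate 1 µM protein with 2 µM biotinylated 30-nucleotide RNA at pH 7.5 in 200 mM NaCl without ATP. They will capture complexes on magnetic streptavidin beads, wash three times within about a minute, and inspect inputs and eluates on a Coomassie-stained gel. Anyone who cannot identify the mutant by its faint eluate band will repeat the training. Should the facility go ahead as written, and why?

What must be true for this assessment to be fair? The mutant must give a visibly fainter band in competent hands. I am told that the arginine contacts RNA and matters in cells, but not that replacing it weakens this pull-down.

Can I infer that from its cellular importance? Not safely. UPF1 grips RNA through many contacts, and an exposed one at the channel's edge may contribute little affinity, though labs report mixed results on whether losing such a contact weakens a pull-down band. The residue could matter instead for translocation or coupling to ATP hydrolysis, neither of which is tested here.

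Would a real loss of affinity show? Suppose the dissociation constant rose from 10 nM to 100 nM. With 2 µM RNA and 1 µM protein, at least 1 µM RNA stays free, so the bound fraction of protein would be at least 1/(1 + 0.01), or 99%, for wild type and 1/(1 + 0.1), or 91%, for the mutant. I could not reliably distinguish those by Coomassie staining.

Could the salt and washes expose the difference? They might, because 200 mM NaCl weakens electrostatic contacts and washing removes complexes that dissociate quickly. But I have no dissociation rate for either protein, and both could survive a minute. Omitting ATP also favours UPF1's tight-binding state.

Might the beads themselves mislead? Nonspecific sticking could make the bands still more alike, although washing at this salt concentration should limit it. Any released streptavidin subunits would run far below UPF1, so they do not worry me.

Should the facility go ahead, then? Not as written. I think two similar bands are more likely than an obvious contrast, though the unknown wash losses leave me only moderately sure. Trainees could therefore fail for doing everything correctly. I would have staff first run the exact protocol on coded replicates, including beads without RNA, and grade nobody until this mutant, or a replacement, is consistently distinguishable by eye.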